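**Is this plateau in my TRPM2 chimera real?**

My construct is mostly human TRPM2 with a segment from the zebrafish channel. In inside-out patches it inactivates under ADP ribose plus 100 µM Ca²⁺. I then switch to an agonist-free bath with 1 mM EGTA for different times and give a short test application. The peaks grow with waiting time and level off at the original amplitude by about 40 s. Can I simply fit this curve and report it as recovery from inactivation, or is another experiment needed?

**Best answer:** Yes, you can fit it as it stands. The time to worry is when a channel inactivates in Ca²⁺ and then stays silent through minutes of EGTA. Wild-type human TRPM2 behaves that way, apparently because its inactivated state holds on to Ca²⁺ even at 1 nM, and it needs a CDTA wash to recover even partly. Your construct gets back to its original amplitude in ordinary EGTA. However much human sequence it contains, it has no persistently trapped pool to release.

Subtract the baseline and normalize each test peak to the peak before inactivation. If inactivation was complete, fit y = A(1 − exp(−t/τ)), where t is wash time, A is the plateau and τ is the time constant. Otherwise, include a starting offset. Make sure several intervals fall on the rising part of the curve, and inspect the residuals before adding a second component.

Fit each patch separately, then summarize A and τ across patches. State the temperature and wash composition, because the rate describes those conditions.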